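Plant biologists use a chemically switched gene to ask whether extra auxin, a growth hormone, helps single cells form clumps of tissue. The switch can leak enough to promote growth unprompted, so turning it on seems to add nothing.

Microbiologists use similar switches to return a missing enzyme to mutant bacteria. Even with the switch off, a trickle of enzyme can restore secretion of sugar polymers. Both systems thrive on an amount assumed to be nil.

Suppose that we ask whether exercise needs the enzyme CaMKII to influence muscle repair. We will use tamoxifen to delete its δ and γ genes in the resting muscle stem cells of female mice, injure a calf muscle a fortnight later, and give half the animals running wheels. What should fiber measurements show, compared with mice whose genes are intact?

They may well show similar responses even if the enzyme matters. Deletion is our off switch, and leftover protein supplies what the leak supplied. Early evidence suggests that CaMKII can survive at least three months in these resting cells, so neither a tighter switch nor patience assures its removal.

Making the cells multiply should thin it out. Injure the muscle once in every group and let it rebuild for eight weeks. Check by western blot that muscle precursor cells from a separate, identically treated group have lost the protein. Then injure the same muscle again, provide the wheels, and measure fibers 14 days later.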